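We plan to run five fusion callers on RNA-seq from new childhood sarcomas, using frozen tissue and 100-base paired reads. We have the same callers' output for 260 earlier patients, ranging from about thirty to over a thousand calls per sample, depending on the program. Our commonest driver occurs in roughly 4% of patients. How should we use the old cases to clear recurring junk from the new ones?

Best answer: Your history comes from several sources that differ enormously in how freely they report things. Whenever a tally accepts a report from any source, the least selective source largely sets the totals. Something can then look common just because one source keeps being wrong about it.

Here, your thousand-call program may report a real driver's gene pair in many patients who lack it. If you merge the lists and count, that pair looks like a recurrent artifact. It is then deleted from the next child who really has it, even if all five callers find it.

So keep the callers' identities attached to every pair, in old and new cases, and filter on agreement before frequency. Harmonize gene names, match pairs regardless of order, and try three votes out of five, tuning against confirmed positives. Don't demand all five, since individual callers miss real fusions. Count a past patient only when enough callers support the pair in one sample, and remove pairs found that way in over 10% of patients. Keep each caller's own frequency too. If a pair is frequent in just one, discount that vote and review the others. Exempt known pathogenic pairs with two votes, and list their single-caller detections for review.

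This way of counting needs local validation, so run confirmed cases through it, leaving each out of the table, with the exemption on and then off.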